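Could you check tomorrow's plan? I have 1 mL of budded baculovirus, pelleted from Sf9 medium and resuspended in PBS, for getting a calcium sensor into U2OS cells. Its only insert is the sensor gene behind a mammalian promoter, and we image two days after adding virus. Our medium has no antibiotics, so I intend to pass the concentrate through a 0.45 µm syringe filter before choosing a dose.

Go ahead and filter it. That step causes trouble when concentrated baculovirus must bring in ready-made protein lying free beneath its envelope, because protein delivery can collapse while the titre hardly moves. Your sensor, however, is made by the U2OS cells from delivered DNA, and DNA delivery tolerates filtration.

Collect the filtrate in a sterile tube in the hood, aliquot it, and culture a little to check for contamination. Then apply a dilution series to your cells and choose the lowest dose that gives enough sensor for imaging on day two.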